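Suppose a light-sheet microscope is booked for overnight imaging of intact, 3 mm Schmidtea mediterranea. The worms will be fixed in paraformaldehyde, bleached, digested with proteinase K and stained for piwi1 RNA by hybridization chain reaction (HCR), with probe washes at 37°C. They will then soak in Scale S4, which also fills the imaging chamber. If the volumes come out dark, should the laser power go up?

Change the medium first. Scale S4 abolishes HCR signal in small, bleached whole mounts of this species, so extra laser power is no remedy. Prepare fresh worms as follows.

1. Replace proteinase K with the depigmentation solution DEEP-Clear S1, for 30 minutes at 37°C. This gives brighter, more even labeling in the interior.
2. Hybridize at 37°C, but give the four 30-minute probe washes at about 23°C. Expect roughly three times the signal.
3. Amplify as usual, then mount and image in 80% glycerol, with the optics adjusted to suit. If your holder takes a hard mount, ProLong Glass suits long runs at a small cost in brightness.

*Can I count on that, and what if our chamber won't take glycerol?*

The staining gains are established for piwi1 in worms like yours. They don't guarantee that another chamber liquid will preserve the label. Image one bright worm in glycerol, transfer it to the candidate liquid for the length of a run, and image it again. If it fades, move the job to a confocal and stay with glycerol.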